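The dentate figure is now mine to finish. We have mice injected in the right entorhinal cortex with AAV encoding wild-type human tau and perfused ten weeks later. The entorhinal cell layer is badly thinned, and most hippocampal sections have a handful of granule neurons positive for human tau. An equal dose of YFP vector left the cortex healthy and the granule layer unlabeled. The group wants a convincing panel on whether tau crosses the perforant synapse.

Most people would first raise the YFP dose and show that the granule layer stays blank. I would gain nothing from that, because it tests healthy axons again. Our tau axons are dying and may be shedding vector onto granule cells, which would then produce tau locally. That could explain every positive neuron.

So YFP has to experience the same degeneration. I will mix it with our damaging tau dose and compare that with YFP alone, holding total particles, capsid, promoter and the ten weeks constant. I also want tau alone at damaging and harmless doses, verified by terminal zinc staining and by survival, which is 100 times the right entorhinal count over the left.

If yellow granule cells show up only in the mixture, I will call the spread nonspecific. Tau without YFP, despite cell loss and sensitive staining, would favor protein transfer. Since the evidence for vector escape is indirect, I will also probe granule cells for transgene RNA. Today's panel must say that the route is unresolved.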